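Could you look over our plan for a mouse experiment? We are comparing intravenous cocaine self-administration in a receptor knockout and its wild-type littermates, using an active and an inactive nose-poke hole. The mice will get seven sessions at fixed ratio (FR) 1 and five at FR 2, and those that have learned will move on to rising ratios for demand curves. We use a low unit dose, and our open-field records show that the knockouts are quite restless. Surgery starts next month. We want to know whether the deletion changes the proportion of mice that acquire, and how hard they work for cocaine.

The change that matters most is who moves on after FR 2. When infusions are cheap, a mouse can earn plenty of cocaine by poking both holes, and it may favor the active one only when the price rises. If your restless knockouts do this more often, dropping them will exaggerate any acquisition deficit. Commit to these rules for both genotypes now.

1. Run concurrent saline mice of each genotype with identical cues and schedules. Activity alone earns infusions, so a published cutoff may mislead.
2. From session three, score rolling three-session windows. Active pokes must average at least twice inactive pokes. Mean infusions must exceed the upper 95% confidence limit of that genotype's saline mean for the same sessions: mean + t × SD/√n, with n controls and n − 1 degrees of freedom.
3. After FR 2, check patency, exclude catheter failures, and advance mice meeting both criteria.
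4. **Also advance mice that exceed the saline limit and fail only discrimination.** If they reach 2:1 during escalation, over a preset window such as three sessions, count them as late acquirers and include their demand data. Do not reapply the intake threshold, because consumption falls with price.
5. Count mice with low training intake, and those that never discriminate, as non-acquirers.
6. Report the proportion acquiring after FR 1, after FR 2, and with late acquirers added.

To check the outcome, tabulate which criterion each mouse failed, and fit demand with and without late acquirers. Compare intake in all mice and in acquirers alone. Score the saline mice on both criteria to gauge false positives, since individuals can exceed a confidence limit for a mean.

The evidence for this approach is thin and comes from rats, and higher ratios also coincide with more practice, exposure, and age. A genotype gap that closes may reflect delayed discrimination, but it does not establish equivalence.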